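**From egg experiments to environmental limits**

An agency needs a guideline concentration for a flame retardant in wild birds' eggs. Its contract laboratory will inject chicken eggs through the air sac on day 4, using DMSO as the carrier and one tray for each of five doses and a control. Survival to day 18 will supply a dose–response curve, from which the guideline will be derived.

A hastily derived limit could attribute handling deaths to the chemical. Dosed eggs left upright for even minutes reportedly die more often, probably because the embryo floats beneath concentrated DMSO, so trays that wait unequally can distort the curve. Have wax ready, then inject, seal and lay down each egg within seconds, before starting another. Incubate them horizontally thereafter. Because the penalty has not been formally measured, check that vehicle-injected eggs survive about as well as uninjected ones before basing a limit on the curve.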